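Until enough time has passed, a slow process is indistinguishable from a failed one. Toxoplasma survival, for example, is counted from the holes that parasites make in a sheet of host cells. Repair-deficient parasites under the drug atovaquone can be alive yet leave no holes at the usual week, needing about twelve days. Any endpoint set by vigorous cases invites this mistake.

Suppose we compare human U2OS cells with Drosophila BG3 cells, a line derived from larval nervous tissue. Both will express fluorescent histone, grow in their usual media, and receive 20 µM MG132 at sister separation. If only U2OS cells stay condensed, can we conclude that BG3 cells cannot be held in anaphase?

Equal timing is a fair test only of equally quick responders, and otherwise it understates what the slower can do. Inhibition corresponds to the growing hole, and cyclin B loss to the day of counting. BG3 cells might therefore be declared impossible to arrest merely because the drug acted late. Longer incubation rescues the parasite assay, but cannot recall a cell from interphase.

Drosophila S2 cells need MG132 about 30–60 minutes before onset, probably because they take it up slowly. Whether BG3 cells share this lag must be tested. Mark many in metaphase, dose them together at 20 µM, and image every five minutes for at least an hour. Plot outcome against onset time minus addition time. If arrests appear between the early exits and the cells that never leave metaphase, use that interval to select cells thereafter.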